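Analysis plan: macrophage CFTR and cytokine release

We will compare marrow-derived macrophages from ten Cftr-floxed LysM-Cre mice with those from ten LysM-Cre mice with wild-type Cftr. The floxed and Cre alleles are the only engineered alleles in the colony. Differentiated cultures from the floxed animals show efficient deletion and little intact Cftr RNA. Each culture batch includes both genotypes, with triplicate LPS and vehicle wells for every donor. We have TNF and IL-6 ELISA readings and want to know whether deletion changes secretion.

These readings arise as each donor's cells release cytokine into the medium, with variation contributed by the animal, culture batch and well. A genotype contrast tests CFTR's role only if the cells differ in CFTR. That condition fails in gut-corrected mice, whose macrophages express a human rescue transgene. This colony carries only the floxed and Cre alleles, so there is no human source, and the existing deletion measurements suffice. We will proceed with the standard analysis.

1. We will convert absorbances to concentrations using each plate's standard curve and correct for dilution. Stimulated samples outside the quantifiable range will be assayed again at a suitable dilution.

2. We will exclude wells only for documented technical failures, with genotype concealed. Vehicle wells will be summarized separately to show baseline secretion and confirm that stimulation worked.

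3. We will take natural logarithms of the stimulated concentrations and average the triplicates for each donor. The mouse is the experimental unit, since wells from one animal are not independent.

4. We will fit a linear model with genotype and batch as predictors, taking TNF as the primary outcome. Both groups carry Cre, which accounts for effects of the driver itself.

5. We will inspect residuals for unequal variance and influential donors, and report any sensitivity analysis beside the main result.

6. We will exponentiate the genotype coefficient and its 95% confidence limits to obtain the ratio of secretion in deleted cells to that in controls. IL-6 will be handled identically and labeled as secondary.

7. We will plot every donor and report deletion efficiency alongside the cytokine results.

An interval wholly above one will indicate that deletion increases secretion, and one wholly below will indicate a decrease. A narrow interval around one will argue against a large effect at this degree of deletion under these conditions. A wide interval spanning one will be reported as inconclusive.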